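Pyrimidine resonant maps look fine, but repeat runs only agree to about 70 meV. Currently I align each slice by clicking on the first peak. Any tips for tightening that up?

I'd replace the clicking with a fit, ideally to a reference line. Clicking adds scatter, and nuclear motion in the core-excited state can reshape the first band, hiding its origin and moving its maximum by a vibrational spacing even when the energy scale is perfect. Aligning on it can erase real shifts.

For the existing maps, convert to binding energy and fit an off-resonance spectrum to the outer bands, with shift, band amplitudes and a linear background free. On resonance, overlay each well separated band on its off-resonance shape and fit only the one that changes least and stays measurable, even if the first is sharper. Give its peak the binding energy of that same peak off resonance. Pyrimidine may have no stable band, so check across each resonance. Failing that, use only slices where the band shapes are unchanged, then interpolate the shifts through the resonance against acquisition time. With good counts and smooth drift, 10 to 20 meV is a reasonable target.

If the runs still disagree, overlay their ion yield curves, or the integrated electron yield. Displaced resonances indicate a photon energy offset, meaning you are comparing slices at different detunings. Correct that axis first and redo the alignment. If the yield curves agree but the photolines wander, suspect changing potentials in the gas cell, especially if the shifts follow pressure or time since admitting the sample. Steady pressure and roughly half an hour of settling usually help.

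Next time, bleed in a little xenon and fit its 5p3/2 line at 12.130 eV in every slice. It falls just beyond pyrimidine's outer group of bands, but check that it remains distinct on resonance. Keep the pass energy and slits fixed, and always approach photon energies from the same direction to limit backlash. If mixing is impractical, record a short spectrum at one off-resonance energy every five slices or so.

Before reprocessing everything, try two runs and plot their remaining offset slice by slice. Random scatter points to counting statistics or an unstable fit, a slope to drift, and a constant offset to calibration. If either run's corrections follow the absorption profile, the reference band itself is probably moving. Judge the improvement on a band you left out of the alignment, since the one you aligned on will agree by construction.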